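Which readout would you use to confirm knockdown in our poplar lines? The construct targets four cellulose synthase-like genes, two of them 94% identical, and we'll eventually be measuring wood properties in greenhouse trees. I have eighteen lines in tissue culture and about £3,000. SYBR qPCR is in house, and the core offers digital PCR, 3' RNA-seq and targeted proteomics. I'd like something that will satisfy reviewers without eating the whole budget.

I'd use gene-specific SYBR qPCR on all eighteen lines, then digital PCR with probes for the 94% identical pair in the best four or five. Reviewers will mainly want each gene measured separately, in wood-forming tissue, in the trees you phenotyped.

At 94% identity you have about six differences per hundred bases, and usually more in the UTRs, so specific primers are realistic. Put mismatches at their 3' ends and keep amplicons outside the silencing fragment. Design against your own clone's sequence, covering both alleles, because hybrid poplars differ enough from the P. trichocarpa reference to spoil an assay. Test each pair against a cloned or synthetic fragment of its paralogue and sequence the products, since melt curves won't reliably separate them.

Subject to your core's prices, I'd divide the money like this:

- Spend about £800 on validation and screening, using stems from three plantlets per line, empty-vector controls and two validated reference genes.
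- Allow about £900 for qPCR on developing xylem from four or five greenhouse trees per chosen line, including the closest untargeted family members.
- Put about £600 towards digital PCR on a subset of that cDNA. Skip this if the SYBR assays discriminate cleanly and expression is comfortably detectable.
- Hold the remaining £700 for repeats.

3' RNA-seq becomes the better choice if you need to see compensation across the wider cell wall pathway, but only on your final lines, and only if the pair's 3' ends map uniquely. I'd skip proteomics, as these are low-abundance membrane proteins and the close pair may offer few distinguishing peptides. Measuring the relevant wall polysaccharide would add more to the paper.

Take at least three strong independent lines forward, plus a weak one to show a dose response, and keep the others in culture because rankings can change in soil. At harvest, peel the bark and scrape xylem straight into liquid nitrogen, at the same stem position and time of day for every tree.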